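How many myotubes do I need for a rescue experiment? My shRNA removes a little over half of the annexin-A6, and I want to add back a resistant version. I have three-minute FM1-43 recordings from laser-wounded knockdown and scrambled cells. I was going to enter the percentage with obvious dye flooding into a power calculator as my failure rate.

Fix that failure rate first. Partial depletion can leave about half the traces unclassifiable, so counting only flooded cells may understate the effect and distort your sample size. Run a pilot on gridded glass, transducing about eight hours into differentiation because annexin-depleted myoblasts may not fuse. Photograph and number your targets, wound them, and return after an hour. Base the calculation on missing cells divided by all wounded cells, including its variation between experiments. Results differ among labs, so check that unwounded neighbors stay attached and that flooding predicts disappearance.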